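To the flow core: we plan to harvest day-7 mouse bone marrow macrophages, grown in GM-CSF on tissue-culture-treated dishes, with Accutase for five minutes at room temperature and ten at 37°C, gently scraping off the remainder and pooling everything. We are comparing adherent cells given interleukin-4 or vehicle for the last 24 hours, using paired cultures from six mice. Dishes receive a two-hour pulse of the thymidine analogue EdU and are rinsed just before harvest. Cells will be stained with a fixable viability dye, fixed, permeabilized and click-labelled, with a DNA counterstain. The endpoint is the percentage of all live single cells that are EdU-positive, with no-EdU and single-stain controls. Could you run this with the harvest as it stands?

The endpoint is the fraction of recovered, intact single cells that made DNA during the pulse. The harvest can distort it by altering that label or by selecting which cells are counted.

EdU is covalently incorporated into DNA, so Accutase cannot strip it. Cleavage of surface proteins would matter for antibody gating, but none is used. Rinsing removes free EdU, and fifteen minutes of detachment is short beside the two-hour pulse and equal in both arms.

Selection is more plausible, because interleukin-4 can change adhesion and an enzyme-only harvest might sample the arms differently. Here the remainder is scraped and pooled, so firmly attached cells are included. The rinse discards floating cells, which are common in GM-CSF cultures, but the comparison is explicitly of adherent cells. Few labelled cells should be lost through mitotic rounding, since most will not have traversed G2 within two hours.

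Scraping will rupture some cells, and the viability dye, applied before fixation, excludes them. This biases the result only insofar as damage tracks EdU status. Even if a tenth of the cells were lost and all were unlabelled, a true 10% would read about 11%. Substantial bias would require heavy, strongly selective loss, which gentle scraping after enzymatic loosening is not expected to cause.

Clumps or fused cells could make one positive nucleus mark a larger event, but singlet gating with the DNA stain addresses this. Interleukin-4 may also change autofluorescence, but incorporated EdU normally gives a well-separated population, and the no-EdU and single-stain controls establish background and spillover. Pairing accounts for differences between mice.

None of these considerations calls for a different detachment method. The experiment can be run with the harvest as it stands.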